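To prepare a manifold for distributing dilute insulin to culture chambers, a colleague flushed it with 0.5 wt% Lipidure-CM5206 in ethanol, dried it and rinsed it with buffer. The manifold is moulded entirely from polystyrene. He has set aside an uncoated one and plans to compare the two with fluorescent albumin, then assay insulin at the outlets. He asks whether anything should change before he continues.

He can continue as planned. Ethanol becomes a concern when this polymer is applied to PDMS, where it can leave walls that bind protein almost as freely as before. For that material, the remedy is 0.5 wt% polymer in one part ethanol to nine parts chloroform by volume, which probably works by swelling the silicone and embedding the chains.

His manifold is polystyrene, so there is no silicone to swell. Deposition from ethanol is the ordinary way to put Lipidure on this plastic, and chloroform would attack the channels and ruin the part.

His checks are also appropriate. Both manifolds should receive the same albumin solution for the same time, followed by the same rinse and imaging settings. After background subtraction, the coated signal divided by the uncoated signal gives the fraction of adsorption remaining. The outlet assay should use insulin at its working concentration. Provided that recovery is satisfactory and the coating stays out of the chambers where cells must attach, the manifold is ready for his usual sterile setup.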